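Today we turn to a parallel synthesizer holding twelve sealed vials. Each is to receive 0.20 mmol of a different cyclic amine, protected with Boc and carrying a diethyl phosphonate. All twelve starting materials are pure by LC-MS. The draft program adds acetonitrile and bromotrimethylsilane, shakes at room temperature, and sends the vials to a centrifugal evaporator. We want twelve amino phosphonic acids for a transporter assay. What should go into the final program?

Think about what accumulates in each vial. Every diester gives off two equivalents of ethyl bromide while the amine is losing its protection, so the nitrogen can be ethylated, even at room temperature. You might expect protonation to protect it, since we added no base, but this anhydrous reaction need not generate enough acid. The evaporator comes too late, and desalting is unlikely to separate the two amines.

We therefore put 3-mercaptopropyl silica and triethylamine into every vial beforehand. The base presumably helps the thiol capture ethyl bromide on the solid. Base by itself could make matters worse.

First, weigh dry silica supplying three to four equivalents of thiol. Grams equal millimoles of substrate times equivalents, divided by loading, so four equivalents at 1.0 mmol/g means 0.80 g per vial. Add the substrate, three to four equivalents of triethylamine and enough dry acetonitrile to keep the slurry moving, all under nitrogen. Cool to 0 °C, dispense about eight equivalents of bromotrimethylsilane dropwise, and shake at room temperature. Allow roughly half a day to two days, following quenched samples by LC-MS until Boc and both esters are gone. Silica consumes some reagent, so top up any vial that stalls.

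Next, filter, rinse with acetonitrile and evaporate. Hydrolyze the silyl esters for an hour in aqueous methanol, and wash the silica with that solvent to recover retained product. Desalt by ion exchange or reversed-phase chromatography, making the hydrochloride if solubility requires it.

Only then take your proton spectra, because triethylammonium imitates the impurity. A species 28 mass units high could be N-ethyl product, with its methylene near 3.2 ppm, or monoester, near 3.9 ppm. If N-ethylation persists, use more thiol and less time.

These amounts are starting points. The evidence covers only piperidines and does not prove both additives essential, so pilot one substrate with and without them.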